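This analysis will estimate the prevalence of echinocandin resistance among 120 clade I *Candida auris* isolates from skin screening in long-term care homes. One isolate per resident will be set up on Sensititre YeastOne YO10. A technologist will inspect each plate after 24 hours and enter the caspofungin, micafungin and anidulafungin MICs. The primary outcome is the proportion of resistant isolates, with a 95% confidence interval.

These MICs come from a dye that reports metabolism and can turn pink despite reduced growth. Around one in three clade I *FKS1* wild types consequently shows an all-pink, falsely resistant caspofungin row. Genuine mutants produce such rows too. For these rows, the technologist will enter the lowest concentration giving about half the drug-free well's growth. Anidulafungin and micafungin will always be scored by color, and either exceeding 0.25 mg/L will mark a suspected mutant. Performance across laboratories remains unsettled, so we will verify both steps on sequenced controls before estimating prevalence.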